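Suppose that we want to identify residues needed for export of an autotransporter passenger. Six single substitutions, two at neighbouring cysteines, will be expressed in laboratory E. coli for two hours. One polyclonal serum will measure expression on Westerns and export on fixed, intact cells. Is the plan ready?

Location here rests on one probe recognising differently altered molecules. Whenever an alteration covers binding sites, abundant material looks scarce. Amyloid fibrils grown with an amphipol polymer can barely light up their reporting dye, possibly because the polymer coats them.

Our serum could likewise miss a surface passenger, and we would wrongly declare the residue essential. The Western offers no protection, since it detects unfolded protein.

One substitution can abolish polyclonal staining while sparing export, function and the Western band, apparently through a conformational change. Add a test for dark mutants. Treat unfixed cells (10^9/mL) with 20 µg/mL proteinase K at 37°C, long enough to remove wild-type passenger while sparing a protease-sensitive periplasmic control. Blot beside untreated cells, and take loss of the band as evidence of export.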